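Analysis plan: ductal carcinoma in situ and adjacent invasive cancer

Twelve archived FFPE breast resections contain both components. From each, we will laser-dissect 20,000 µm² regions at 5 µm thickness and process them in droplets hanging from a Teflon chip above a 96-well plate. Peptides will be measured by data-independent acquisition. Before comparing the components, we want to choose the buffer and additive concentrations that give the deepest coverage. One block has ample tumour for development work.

Our default will be a 13 µL droplet of 25 mM TEAB containing no dodecyl maltoside (DDM). We expect identifications to decline with any added DDM, so a conventional titration among low doses would miss the best condition, which is zero. Adsorption to the chip is probably too slight for detergent to repay its cost. Stronger buffer is also unlikely to help.

Samples will be heated for 40 minutes on an open 90 °C block, cooled for five minutes, and digested while hanging with 2.5 µL of 10 ng/µL trypsin/Lys-C for an hour at 37 °C. After receiving 1 µL of 10% formic acid, they will be spun into C18 tips.

Support for this default is limited and inconsistent between labs. The development block will therefore supply six matched regions each for 0%, 0.02%, 0.1% and 0.2% DDM, plus membrane blanks. Each arm will be searched alone, without fixed cysteine alkylation. Detergent will be adopted only if it improves depth without worsening precision or missed cleavages.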